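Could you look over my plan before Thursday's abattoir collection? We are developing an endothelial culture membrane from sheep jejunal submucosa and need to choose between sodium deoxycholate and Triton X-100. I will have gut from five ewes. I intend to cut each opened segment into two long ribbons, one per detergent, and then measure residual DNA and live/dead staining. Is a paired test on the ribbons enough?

Give both detergents the same kinds of tissue, which means examining each sheet before cutting it. In pigs, smooth and wrinkled zones run alongside each other, so two long ribbons can be different materials despite matching DNA, collagen and histology. The smooth zone's advantage in endothelial viability can reach tens of percentage points and overturn a detergent ranking. A paired test would credit that advantage to the detergent.

The evidence is narrow and comes from pigs, so use this plan to check your sheep.

1. Remove the serosa, photograph the surface and separate any visibly distinct zones. Record their thickness and native DNA.
2. Randomize pieces of every zone to both detergents. If the sheet looks uniform, still put pieces from each side in each bath.
3. Culture for a week or longer, because the early leader may fall behind.
4. Subtract Triton viability from deoxycholate viability within each ewe and zone. Give each zone's mean and confidence interval with ewes as replicates, and merge zones only if those differences agree.
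5. Compare zones under one detergent to learn whether sheep show the effect.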